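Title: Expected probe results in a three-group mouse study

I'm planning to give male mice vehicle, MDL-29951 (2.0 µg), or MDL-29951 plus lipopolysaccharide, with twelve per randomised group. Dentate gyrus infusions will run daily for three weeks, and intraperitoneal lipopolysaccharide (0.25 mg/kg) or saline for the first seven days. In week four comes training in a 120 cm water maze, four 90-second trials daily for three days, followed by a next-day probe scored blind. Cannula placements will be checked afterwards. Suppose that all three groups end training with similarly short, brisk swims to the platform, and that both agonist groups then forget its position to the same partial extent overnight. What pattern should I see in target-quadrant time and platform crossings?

Both probe measures record where a mouse swims once the platform is gone. Quadrant time reflects a broad preference for the right area, while crossings depend on precise searching and on distance covered. A mouse with no spatial memory would spend about 25% of its time in the target quadrant and cross the platform site no more often than equivalent sites elsewhere.

Poor movement, vision or motivation could also lower these scores, and lipopolysaccharide does cause sickness behaviour. However, the last injection comes about two weeks before training, well beyond the usual duration of acute sickness at this dose. More decisively, all groups finish training with similarly short, brisk swims, so they can swim, navigate and want to escape. An impairment from either treatment would have to appear overnight, after dosing has ended, and be large enough to redirect the search. That is unlikely, and probe swim speed from the same tracks would show any slowing.

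A floor effect could hide a difference between the agonist groups if three days of training left little memory to lose. Here, though, training ends with efficient swims and forgetting is only partial, so there is room for scores between the vehicle level and chance.

The expected pattern is therefore vehicle highest on both measures, with MDL-29951 and MDL-29951 plus lipopolysaccharide both lower and about equal to each other. As a rough illustration, vehicle mice might spend 40–45% of the probe in the target quadrant and both agonist groups 30–35%, still above chance. Crossings should fall in parallel, perhaps from four to two or three depending on probe length, and will be the noisier measure. With similar swim speeds, this reads as poorer overnight retention after the agonist, with no added deficit from lipopolysaccharide.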